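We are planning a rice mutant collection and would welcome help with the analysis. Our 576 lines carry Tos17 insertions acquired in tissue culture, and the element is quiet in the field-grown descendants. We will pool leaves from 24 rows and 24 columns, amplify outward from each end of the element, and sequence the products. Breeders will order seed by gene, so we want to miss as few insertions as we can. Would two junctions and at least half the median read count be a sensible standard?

Hold off on that standard until you have measured end bias in your rice libraries. For maize Mutator, high-cycle nested PCR leaves about one site in four with a single end, and abundance varies several hundredfold between insertions. An insertion recovered in both its row and column is much steadier, usually within twofold. Should Tos17 act similarly, your standard would remove many useful mutants.

Collect row tissue from one side of each plant and column tissue from the opposite side, with the aim of keeping any somatic event out of one pool. Give the two junctions a common coordinate, allowing for the Tos17 target-site duplication. Add their reads and scale by pool totals. List every site confined to one row and one column, even if faint or one-ended. Sites in several rows and columns need further genotyping.

Next, design locus-specific primers for about 20 faint or one-ended calls and as many strong, two-ended ones. Test several siblings per call, because one plant can lack a segregating insertion. Release both classes if they confirm at similar rates. If the faint or one-ended class does worse, confirm those entries before offering seed.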